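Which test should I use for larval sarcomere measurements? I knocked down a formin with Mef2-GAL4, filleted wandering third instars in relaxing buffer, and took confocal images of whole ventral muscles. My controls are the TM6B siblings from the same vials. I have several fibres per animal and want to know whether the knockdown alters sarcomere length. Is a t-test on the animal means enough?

Animal means are the right unit, but replace those controls first. TM6B normally carries Tubby, which itself shortens sarcomeres, so an unaffected knockdown could look long. Cross your driver to a background-matched control line instead.

Next, deal with size. Wandering larvae vary, and larger ones generally have longer sarcomeres, which a t-test would credit to genotype. Not every lab finds the same pattern, so graph sarcomere length against fibre length for each cross in a pilot.

Choose larvae of similar build, pin them with equal tension, and stick to one muscle, say VL3. Measure its full length each time. Before the real comparison, settle on an acceptance range where the crosses overlap. A workable starting point is 400–500 µm, although it is not a proven optimum. Dissect spares, average the accepted fibres per animal, and state how many you dropped. Confirm that the retained lengths are balanced, then back up your test with `sarcomere_length ~ genotype + fibre_length + batch`.

Finally, run a crawling assay. Underused muscle can develop longer sarcomeres without your formin setting their length directly.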